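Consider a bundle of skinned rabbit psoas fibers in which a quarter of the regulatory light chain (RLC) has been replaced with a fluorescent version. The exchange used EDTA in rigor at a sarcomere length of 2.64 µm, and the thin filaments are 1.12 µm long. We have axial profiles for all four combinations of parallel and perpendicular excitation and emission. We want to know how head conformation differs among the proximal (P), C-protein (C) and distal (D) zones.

A hasty analysis would assume equal labeling and mistake a bright center for a structural difference. Following the signal from exchange to image shows how to separate the two.

1. Locate overlap during exchange. It begins at half the sarcomere length minus the thin-filament length, here 1.32 − 1.12 = 0.20 µm from the M-line. Much of the P-zone is exposed.

2. Predict label density, ρ. If strain loosening RLC dominated, the overlapped C- and D-zones would label best. Access appears to matter more, so expect the highest ρ in the P-zone. Troponin C would likewise favor the I-band.

3. Define orientation. For probes at angle θ to the filament axis, P2 = (3⟨cos²θ⟩ − 1)/2. This is an average per probe, so it does not depend on how many are present. Obtain it from the four calibrated polarization signals, normalized for total intensity.

4. Add the optics. Total intensity is proportional to PSF ⊗ ρ, the density convolved with the measured point spread function. At a width near 470 nm, the two P-zones merge across the bare zone.

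5. Fit that expression with one density per zone, starting with 10% nonspecific binding. Compare it with a uniform model, because blur dims the tips even when labeling is even.

6. Combine density and orientation. Each position contributes to a pixel in proportion to its label, so the orientation signal is PSF ⊗ (ρ·P2). Dividing by intensity gives observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ]. Fit the three zonal P2 values with this equation.

7. Check the result. Density cancels wherever it is constant across the PSF, so P2 should be fairly insensitive to the bias. Confirm this by refitting with uniform ρ, and compare the sarcomere average with whole-fiber measurements.

The access mechanism is inferred, and laboratories report differing patterns. Let step 5 decide whether your bundle shows the bias.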